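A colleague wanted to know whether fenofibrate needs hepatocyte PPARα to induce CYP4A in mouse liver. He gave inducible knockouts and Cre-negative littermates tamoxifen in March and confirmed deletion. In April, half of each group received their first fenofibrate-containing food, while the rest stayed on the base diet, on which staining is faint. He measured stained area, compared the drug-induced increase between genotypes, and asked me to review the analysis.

The comparison is sound. An inducible knockout can understate dependence when a dietary ligand has already raised the target before deletion, because that expression may linger for weeks and pass for receptor independence. In that situation, one withholds the ligand, deletes, and then restores it. Here the mice first met fenofibrate after the receptor was gone, and the base diet left the target low, so there was no earlier drug response to carry over. He should go ahead and report dependence as 1 − (knockout increase / control increase), with no extra withdrawal period.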